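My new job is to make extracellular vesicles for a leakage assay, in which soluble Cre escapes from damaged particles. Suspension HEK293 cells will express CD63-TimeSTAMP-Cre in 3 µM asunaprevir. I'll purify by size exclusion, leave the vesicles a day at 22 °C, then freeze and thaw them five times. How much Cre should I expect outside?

Background Cre from dead cells is the obvious concern, but size exclusion should remove that soluble protein.

Less secure is the assumption that a cut prevented during assembly will happen afterwards. An enzyme that works in a cell needn't work in a finished particle, even once its inhibitor is washed away. This linker releases almost nothing in vesicles made with asunaprevir, despite days of incubation, and the reason is unknown. So I expect hardly any soluble Cre outside. It will remain tied to CD63 even in ruptured vesicles, and I'd wrongly call them freeze-resistant.

I need the cargo free by the time I isolate them, which means omitting asunaprevir throughout. Loading still occurs, apparently because cleavage is slow. I'll harvest at 48 hours, drop the day on the bench, and blot equal particle numbers beside a drug-treated reference. Freeze-thaw tests can begin once I see 38 kDa Cre that resists added protease unless detergent is present.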